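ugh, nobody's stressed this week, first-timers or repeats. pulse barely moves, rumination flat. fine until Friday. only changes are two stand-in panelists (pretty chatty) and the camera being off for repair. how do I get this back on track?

It's very likely the chatty panel, with the missing camera adding to it. The task works through feeling judged and having no control, and friendly responses remove much of both. Since first-timers are flat too, habituation doesn't explain it, and flat pulse plus flat rumination argues against a sensor fault.

I'd pause testing for a day and restore both together:

- Bring back the original panel if you can. Otherwise, give the stand-ins 30 minutes of rehearsal with neutral faces, steady eye contact, note-taking, and no smiling, nodding or reassurance. Explain why, as people usually chat out of kindness.
- Give them a fixed script. If the speaker stops, they wait about 20 seconds and say, "You still have time. Please continue." If you use arithmetic, errors get only, "Incorrect. Start again."
- Keep them away from participants beforehand, since a friendly corridor chat can undo the effect. They can be as warm as they like at debriefing.
- Put a camera back in plain view and restore the usual recording instructions. A borrowed camcorder or a phone on a tripod will do, provided it fits your ethics approval.

Then watch the next three or four first-timers, checking the panel's behaviour as you go. Ask each participant for 0 to 100 ratings of stress and of feeling judged. Pulse should return to your earlier response, often a rise of 15 to 25 beats per minute during the speech.

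If they still don't feel judged, replace the panelists and ask at debriefing whether they'd heard about the task. If they feel stressed but pulse stays flat, check the event markers and whether baseline is already high.

Flag every session since the changes, and decide how to handle them before looking at condition effects. I'd report results with and without them, and recruit replacements instead of rerunning those people, who now know the task. Postpone repeat visits until it's working, because a mild second session will spoil their within-person comparison.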